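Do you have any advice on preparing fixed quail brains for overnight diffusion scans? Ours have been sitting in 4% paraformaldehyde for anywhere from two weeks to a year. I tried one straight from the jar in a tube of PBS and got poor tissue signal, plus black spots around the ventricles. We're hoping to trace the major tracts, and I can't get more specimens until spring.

Your poor signal is most likely from residual fixative, which shortens T2, and the black spots are probably air trapped in the ventricles. Both are usually fixable, so keep the brain you tried and use it as your pilot.

- Wash each brain at 4 °C in about 50 mL of PBS with 0.02% sodium azide for two weeks, changing it every two or three days. Give the oldest three to four weeks, although washing won't fully reverse prolonged fixation.
- For more signal per hour, add 1 mM gadobutrol or gadoteridol for the final week. This shortens T1 and allows a faster TR. It also shortens T2, so halve or omit it if T2 remains below about 25 ms.
- Remove air with a gentle vacuum for 15 to 30 minutes while the brain is submerged in degassed PBS, then turn and tap it.
- Blot the surface and transfer promptly into Fomblin or Fluorinert, which gives no background signal. Wedge the brain gently, because it floats. Degassed PBS also works, but needs a larger field of view.
- Allow several hours to reach bore temperature, since warming changes diffusivity.

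I'd start with a 3D spin echo sequence at 150 to 200 µm isotropic, minimum TE, 30 or more directions and several b0 images. Use b around 3,000 to 4,000 s/mm², because diffusion is much slower in fixed tissue. With gadolinium, try a TR of 150 to 300 ms. Without it, use 500 to 1,000 ms and segmented EPI to fit the night.

Before committing, run a quick gradient echo scan. Bubbles bloom at longer TE and should shrink or move after further degassing. Spots that persist may be blood in the choroid plexus, which you can mask.

Once the pilot shows the optic tracts and anterior commissure cleanly, scan the most recently fixed brains first. Record fixation time, since it affects diffusion values even when tracts remain traceable.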